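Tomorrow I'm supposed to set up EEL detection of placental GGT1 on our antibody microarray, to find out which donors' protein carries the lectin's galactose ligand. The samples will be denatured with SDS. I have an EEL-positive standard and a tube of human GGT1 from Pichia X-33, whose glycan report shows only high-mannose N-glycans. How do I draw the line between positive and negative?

I should draw it only from a control I have seen stay at background. EEL can bind this yeast GGT1 despite the glycan report, which would put the line too high and conceal positive donors. Other labs' results are mixed, so I'll run yeast protein, standard and buffer in triplicate at two inputs bracketing my samples, checking equal capture by antibody. If the standard binds and the yeast protein doesn't, I'll start from the yeast mean plus three standard deviations. If both bind, I'll first try verified α-galactosidase-digested placental GGT1, and require it to pass the same test.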